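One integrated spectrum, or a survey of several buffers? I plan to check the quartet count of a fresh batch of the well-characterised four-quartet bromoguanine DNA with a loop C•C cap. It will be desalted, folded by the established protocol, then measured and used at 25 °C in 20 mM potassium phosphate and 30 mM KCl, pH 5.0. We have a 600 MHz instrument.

Best answer: Leftover synthesis salts might disturb folding, but you are removing them. What catches my eye is a titratable pair touching the protons being counted, since shuttling between charge states can smear out neighbouring peaks. In this fold, that is probably why the capped quartet's four iminos disappear near neutrality, leaving an apparent three quartets.

The loss requires a particular pH range, though. For this molecule, broadening sets in around 6, and the signal stays missing into mildly alkaline conditions. At 5.0 you are already where it is visible, and you have no need to extrapolate to another pH.

Take the single spectrum. Divide the main conformer's Hoogsteen imino area by four times its average one-proton area, and accept that count.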